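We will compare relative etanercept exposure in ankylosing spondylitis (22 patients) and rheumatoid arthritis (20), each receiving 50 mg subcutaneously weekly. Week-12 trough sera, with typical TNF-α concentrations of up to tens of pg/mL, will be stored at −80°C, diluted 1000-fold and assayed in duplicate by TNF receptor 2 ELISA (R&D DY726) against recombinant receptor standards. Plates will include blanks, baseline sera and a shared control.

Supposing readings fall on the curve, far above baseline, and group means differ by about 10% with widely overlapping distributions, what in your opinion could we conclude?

Etanercept is the extracellular part of TNF receptor 2 fused to Fc, so we can expect this ELISA to see it. Could bound TNF-α hide it from the antibodies? Let's compare amounts. A typical trough of roughly 2 µg/mL at 150 kDa is about 13 nM, while 50 pg/mL of TNF-α trimer is about 1 pM. To mask even 10% of the drug, we would need TNF-α around a nanomolar, roughly a thousand times more. Even if drug-bound cytokine accumulated a hundredfold during treatment, it would occupy only about 1%.

We also detect the patients' own soluble receptor, which may differ between diseases. But that runs at a few ng/mL, hundreds of times below the drug, and readings far above baseline confirm that it contributes little.

Then we have calibration. A dimeric Fc fusion need not respond like the receptor standard, so our values are receptor equivalents. Both groups contain the same drug at the same dilution and read on the curve, so that response factor should largely cancel in their ratio.

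We can conclude that week-12 trough exposure is broadly similar in the two diseases on this regimen, with no clear evidence of a difference. Assuming between-patient variation of roughly 40–50%, the 95% interval around our 10% difference would extend about 25–30 percentage points either way. We should report the ratio with its interval, since it argues against something like a twofold difference but does not establish strict equivalence.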